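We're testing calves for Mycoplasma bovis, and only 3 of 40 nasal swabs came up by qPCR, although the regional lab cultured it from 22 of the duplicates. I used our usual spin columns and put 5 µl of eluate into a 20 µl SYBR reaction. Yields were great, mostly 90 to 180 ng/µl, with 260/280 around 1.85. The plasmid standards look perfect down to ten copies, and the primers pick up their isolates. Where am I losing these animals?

You are most likely losing them to PCR inhibition, which nasal swab extracts can cause even after spin columns. Five microlitres of those eluates is 450 to 900 ng of mostly calf DNA, which raises SYBR background and may suppress amplification, as can carried-over mucus. Clean plasmid standards and a good 260/280 won't reveal this.

Rerun several culture-positive extracts neat, 1:10 and 1:20. A tenfold dilution should cost about 3.3 cycles, so a clearly smaller shift, or signal only after dilution, indicates inhibition. In parallel, spike about 1,000 plasmid copies into each dilution and into water. If the spike is more than a cycle or two late in neat extract and recovers on dilution, you have host DNA interference or carried-over inhibitors. Retest all 40 neat and at the lowest dilution that clears it, accepting either well with the correct melt peak. Look at your existing raw traces too, since high starting fluorescence can make automatic baselining hide real curves.

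If the spike amplifies normally throughout, suspect poor recovery or too few organisms. Add a little cultured isolate to a negative swab and extract it. Vortex swabs well, pellet at about 14,000 g for 15 minutes, and digest the pellet with proteinase K. Avoid low-speed clearing spins, because mycoplasmas stick to host cells.

Even diluted nasal extracts can miss carriers. Deep nasopharyngeal swabs may give more target and less inhibition, so try them alongside nasal swabs on a few calves. If dilution costs you the weak positives, switch to a published M. bovis probe assay with an internal control, which usually tolerates host DNA better. For very light shedders, enrich fresh swabs in mycoplasma broth for two to three days before extraction.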